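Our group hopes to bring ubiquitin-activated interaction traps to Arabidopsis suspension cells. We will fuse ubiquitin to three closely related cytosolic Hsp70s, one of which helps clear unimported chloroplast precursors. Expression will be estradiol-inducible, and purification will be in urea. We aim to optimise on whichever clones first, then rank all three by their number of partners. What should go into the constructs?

Optimising on one family member assumes that the added module is neutral for the rest. That is doubtful whenever the module is a working part of a pathway in which some of the baits participate. Those baits can feed it into the pathway, and your measurement then reflects what happens to the fusion as much as what it binds.

Your precursor-clearing chaperone is the one to watch, since it associates with enzymes that build ubiquitin chains. Among the human paralogs, HSP70 tolerates a wild-type ubiquitin fusion, but HSC70 can yield almost nothing, probably because chains extended from lysine 48 deliver its conjugates to the proteasome. Whether plants behave this way needs checking. If they do, your busiest chaperone could rank last.

Use K48R ubiquitin in all three from the outset, however well a wild-type pilot might perform. Pair each with a K48R control missing the two C-terminal glycines, add a ubiquitin-only line, and inspect every bait's conjugate ladder separately. You could also blot both ubiquitin variants with and without brief proteasome inhibition. This diagnostic is untested, but if degradation is at work, inhibition should strengthen the wild-type ladder more than the K48R one.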